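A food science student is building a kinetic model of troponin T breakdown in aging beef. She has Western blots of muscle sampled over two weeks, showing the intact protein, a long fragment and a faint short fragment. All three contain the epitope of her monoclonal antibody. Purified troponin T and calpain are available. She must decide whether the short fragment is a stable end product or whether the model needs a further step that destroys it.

1. Most people would first fit the model to normalized band intensities. Why could that mislead?

It assumes equal signal per molecule, which a shared epitope does not guarantee. A stable fragment that blots poorly would look like lost material, inviting an unnecessary destruction step. Evidence for such bias is qualitative and from one protein, so she must test her own.

2. What should she measure before fitting?

She needs an antibody-independent measure of the same fragments. She should digest purified protein, confirm the products by mass spectrometry, and compare Coomassie and blot dilutions within their linear ranges. Each form's approximate response is r = WM/C, with blot signal W, sequence-derived mass M and stain signal C. Adding digest to denatured muscle extract checks those responses and establishes detection limits.

3. How does she then choose the model?

She divides each normalized intensity by its own r and fits those amounts. A corrected total that stays constant gives no reason to add destruction. If the short fragment is barely detectable, she first needs another antibody or targeted mass spectrometry.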